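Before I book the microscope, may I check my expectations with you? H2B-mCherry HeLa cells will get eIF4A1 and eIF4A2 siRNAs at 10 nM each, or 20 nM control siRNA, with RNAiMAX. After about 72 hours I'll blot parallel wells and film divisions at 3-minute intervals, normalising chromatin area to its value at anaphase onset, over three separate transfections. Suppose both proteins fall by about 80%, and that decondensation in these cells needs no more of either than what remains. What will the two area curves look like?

I'd expect the two curves to lie on top of each other. If the remaining fifth of each protein is enough for decondensation, the knockdown cells have what they need, however convincing the blot looks.

Could the siRNAs separate the curves by silencing something else? Seed matches do lower other transcripts, usually modestly, and your control siRNA wouldn't share those targets. But one of them would have to be limiting for chromatin expansion, and fall far enough to matter, in cells still able to reach anaphase. At a moderate 10 nM per duplex, with total siRNA matched, nothing points to that coincidence. It would deserve a rescue experiment if you saw a difference, but it gives no reason to predict one.

Losing that much eIF4A may slow translation and growth, so you might have fewer divisions to film. However, you're aligning each cell to its own anaphase onset and normalising to its own area, which removes earlier delays and differences in starting size.

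So both curves should start at 1, perhaps dip as the chromosomes pack together in late anaphase, then climb through telophase and rise more gently as the daughter nuclei enter G1. Three-minute frames will follow that comfortably. Across your three transfections, the timing, slope and final relative area should agree within ordinary scatter, even though eIF4A could still have a role that an 80% knockdown leaves intact.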